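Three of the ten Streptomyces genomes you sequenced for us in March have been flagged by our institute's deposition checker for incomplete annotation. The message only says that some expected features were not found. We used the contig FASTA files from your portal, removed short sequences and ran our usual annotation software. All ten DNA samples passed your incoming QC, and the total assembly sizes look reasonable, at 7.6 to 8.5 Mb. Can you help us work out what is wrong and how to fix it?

The most likely cause is that removing short sequences also removed ribosomal RNA genes, which deposition checkers commonly look for. Streptomyces usually has about six nearly identical rRNA operons, and short-read assemblies often collapse these into separate small contigs. Losing them barely changes the assembly size, and small differences in contig length could explain why only three genomes failed.

The quickest test is to run Barrnap on the original and filtered FASTA files for those three, plus one that passed, and compare the 5S, 16S and 23S hits. If genes disappear after filtering, lower the cutoff to 200 bases (NCBI's minimum, but check your institute's) or restore just those contigs, then reannotate. Also check that your annotations include tRNAs for all 20 amino acids, since these can be lost the same way.

If the genes are in the filtered FASTA but absent from the annotation, compare the settings and logs with those of a passing genome, as an RNA search may have failed or been switched off. Rerunning with Bakta or NCBI's PGAP should resolve that. If the rRNA genes are partial even in the original files, they probably span contig breaks. That is normal for a draft, and the checker may accept them once they are marked as partial.

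If the RNA genes are all there, run CheckM2 or BUSCO on the three. Completeness below about 95%, or clearly below the other seven, would suggest gaps or fragmentation, which can arise from uneven coverage of GC-rich DNA even when samples pass incoming QC. Reassembly is the first remedy, with long reads as the fallback for either this or broken rRNA operons.

It is also worth asking the checker's administrator which features were missing. If the flags persist, please send us their reply, the three sample IDs, your length cutoff and the annotation logs, so we can compare them with the original assemblies.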